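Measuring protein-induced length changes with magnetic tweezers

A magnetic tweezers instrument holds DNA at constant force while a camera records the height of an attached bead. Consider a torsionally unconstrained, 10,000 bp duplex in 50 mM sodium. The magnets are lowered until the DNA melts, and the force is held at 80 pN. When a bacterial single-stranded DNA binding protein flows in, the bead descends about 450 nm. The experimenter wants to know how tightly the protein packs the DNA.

Before treating this descent as packing, account for the second strand. After melting, it usually remains attached but slack. A protein that couples it to the taut strand divides the tension between them. Each stretches less, so the bead descends even without compaction. These mechanics hold whether magnets or light supply the force.

Fit bare single-stranded DNA in your buffer to the extensible freely jointed chain:

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

Typical values are contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN, with kT = 4.11 pN·nm. Complete coupling shortens the tether by x(80) − x(40), about 0.05 nm/nt, or nearly 500 nm here. Coupling is therefore the leading explanation, although a numerical match is indirect evidence.

Next, anchor one strand to both bead and surface, digest its complement, and confirm that the bare tether fits the model. Repeat at the same force in the same buffer, checking occupancy from binding and washout rates. If the protein binds well but most shortening disappears, the descent depended on the second strand. Measure packing on the single strand at several forces, because tension suppresses compaction.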